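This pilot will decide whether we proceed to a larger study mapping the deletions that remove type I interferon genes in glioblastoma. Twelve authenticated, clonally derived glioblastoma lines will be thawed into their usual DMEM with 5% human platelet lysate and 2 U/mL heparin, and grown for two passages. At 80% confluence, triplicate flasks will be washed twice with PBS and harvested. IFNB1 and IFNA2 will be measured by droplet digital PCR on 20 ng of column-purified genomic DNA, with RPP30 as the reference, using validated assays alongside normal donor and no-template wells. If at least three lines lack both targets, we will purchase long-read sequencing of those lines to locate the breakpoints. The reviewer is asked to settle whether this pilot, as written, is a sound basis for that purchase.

Our purchase depends on an absence, so we need to consider both how target DNA could appear in a deleted line and how it could vanish from an intact one. The lines are authenticated and clonal, which makes surviving normal stroma or a mixed population unlikely. The medium is the next source of human DNA. Platelets have no nucleus, but lysate can carry DNA from residual donor leukocytes, including intact interferon genes. Most of that leaves with the medium and the two washes, and what remains is diluted by the genomes of a nearly confluent flask. At about 3.3 pg per haploid genome, our 20 ng represents roughly 6,000 copies. Carryover might give a few positive droplets, whereas even one retained copy per cell should give a thousand or more. We would not confuse those on a copy number readout.

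Heparin could follow the DNA through the column and inhibit PCR, which might mimic a deletion. But we start with little and wash the cells, and endpoint droplet counting tolerates partial inhibition. More decisively, RPP30 is measured in the same DNA, so serious inhibition or a failed extraction would show as a failed reference. The donor wells show that the target assays work, and the no-template wells reveal reagent contamination.

At amplification, a primer site variant could silence one assay, but is very unlikely to silence both. Aneuploidy could shift the ratio to RPP30, but cannot turn a retained gene into zero. Both genes lie in the 9p21 interferon cluster near CDKN2A, a region often homozygously deleted in glioblastoma, so their joint absence has a straightforward explanation. We would miss deletions that spare one target, but that does not weaken the lines we select, and finding the extent of their deletions is the job of the long reads.

We can be confident that the pilot is a sound basis for the purchase as written. If at least three lines lack both targets, we should order the sequencing.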